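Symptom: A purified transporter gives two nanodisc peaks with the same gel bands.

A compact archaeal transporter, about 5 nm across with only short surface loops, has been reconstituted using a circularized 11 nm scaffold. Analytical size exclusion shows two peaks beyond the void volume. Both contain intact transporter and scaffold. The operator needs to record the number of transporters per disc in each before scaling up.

Likely cause: The discs differ in occupancy, but elution order cannot tell you which is which. The scaffold ring has a fixed length, so a second transporter is accommodated at the expense of lipid. Doubly occupied discs can be the more compact species and elute last, sometimes at the position of singly occupied discs with a shorter scaffold.

Action: Subtract 2 nm from the nominal diameter and compare the result with two transporters side by side. Here, 10 nm of protein exceeds 9 nm of bilayer, suggesting a distorted disc.

Estimate the remaining lipids by subtracting the total protein footprint from the bilayer area, doubling for the two leaflets and dividing by 0.6 nm². Expect roughly 145 with one copy and 80 or fewer with two. With so much lipid lost and little external bulk gained, enter the later peak provisionally as two copies.

Verification: Reversal is not established for every protein. Collect the peaks separately and count transporters in cryo-EM class averages. Also quantify the bands against standards of both proteins, then double the transporter-to-scaffold molar ratio to obtain occupancy.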